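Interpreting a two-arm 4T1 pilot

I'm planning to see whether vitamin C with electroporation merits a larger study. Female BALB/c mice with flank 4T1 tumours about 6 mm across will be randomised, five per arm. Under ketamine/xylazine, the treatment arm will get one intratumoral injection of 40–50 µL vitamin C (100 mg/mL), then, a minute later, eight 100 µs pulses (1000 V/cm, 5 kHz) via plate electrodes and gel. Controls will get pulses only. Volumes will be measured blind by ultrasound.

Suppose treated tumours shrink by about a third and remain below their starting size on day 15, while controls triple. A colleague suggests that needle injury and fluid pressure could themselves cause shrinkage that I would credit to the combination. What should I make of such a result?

Your colleague is right that only one arm gets injected, and 40–50 µL is substantial for a tumour of roughly 110 µL. But a needle damages a narrow track, and pressure dissipates as fluid spreads or leaks out. Your arms would differ about 4.5-fold on day 15. Since 4T1 regrows readily from surviving tissue, that requires extensive killing or lasting growth suppression, which one bland injection is very unlikely to deliver.

The more relevant limit is that the solution might work without pulses. At roughly 0.5 M, it is strongly hypertonic, and also very acidic if made from unneutralised ascorbic acid. That could contribute appreciable local killing, so use a neutralised preparation and record its pH and osmolality. This affects how you explain the response, but the comparison still tells you whether adding the injection helps.

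I would read the result as a real antitumour effect of adding this vitamin C preparation to pulses, and good grounds for the larger study. Mechanical injury is an unlikely explanation, and the pilot can go ahead with two arms. Before claiming synergy or ascorbate-specific action, the larger study should cross vitamin C and a vehicle matched for volume, pH and osmolality with and without pulses.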